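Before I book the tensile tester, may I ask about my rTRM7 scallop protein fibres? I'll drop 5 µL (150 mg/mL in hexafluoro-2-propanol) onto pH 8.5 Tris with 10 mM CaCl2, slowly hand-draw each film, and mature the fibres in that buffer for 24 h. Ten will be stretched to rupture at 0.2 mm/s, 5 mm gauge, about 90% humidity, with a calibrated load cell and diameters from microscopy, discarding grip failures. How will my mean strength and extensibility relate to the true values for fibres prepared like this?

The target is the average behaviour of fibres made by this procedure and tested under these conditions, so the question is whether anything systematically separates the measurements from that average.

Hand drawing is one candidate, because its speed can affect how the film folds and how the chains align. A faster pull might give a stronger, less extensible fibre. However, hand drawing is part of the preparation being characterised, so those differences are real properties of the fibres. They would bias the mean only if the ten specimens were drawn unrepresentatively, and nothing here suggests that. They should mainly widen the scatter, although another operator might obtain a somewhat different mean.

Cross-sectional area is another candidate, since a collapsed film need not be perfectly round. A 10% diameter error produces roughly a 20% stress error, while leaving extensibility unaffected. A large, consistent bias would require ribbon-like fibres viewed mostly from one side, or diameters measured in a very different hydration state. Modest irregularity should mostly add scatter, and pronounced flattening should be apparent during microscopy.

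Finally, a 5 mm gauge makes mounting movement relevant, as 0.1 mm of slip adds two percentage points of apparent strain. That is small for a soft, hydrated protein fibre expected to stretch substantially. The low breaking forces should barely deform the instrument, and discarding grip failures removes the most obvious clamping artefacts.

The measured mean strength and extensibility should therefore lie close to the true values for fibres prepared this way, within sampling and ordinary measurement error, with no substantial bias expected in either direction. The tester can be booked as planned. The results should be reported as engineering strength and strain at break for a 5 mm gauge, a strain rate of 4% per second and about 90% humidity.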